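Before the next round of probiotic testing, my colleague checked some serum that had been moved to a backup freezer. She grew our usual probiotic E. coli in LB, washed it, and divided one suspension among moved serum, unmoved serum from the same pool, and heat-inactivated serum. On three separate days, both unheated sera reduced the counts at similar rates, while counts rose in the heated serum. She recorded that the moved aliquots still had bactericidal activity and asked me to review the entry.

Her conclusion stands, and the entry can be signed.

An LB-only assay causes trouble when it is used to predict what would happen to bacteria leaving the gut. A strain that dies after rich broth can multiply in serum after growth in glucose minimal medium, which seems closer to the intestinal state. A safety claim would therefore need minimal-medium cultures and, ideally, uncultured fecal cells.

Here the thing being tested is the serum. The bacteria serve only as an indicator, and they do not stand in for cells in an intestine. Every tube on a given day received the same suspension, so growth history cannot explain any difference between tubes. LB is a sensible choice because it reliably makes this strain easy to kill.

The ordinary analysis is enough. Divide each later count by its starting count and compare the moved and unmoved serum within each day. Similar declines, with growth in the heated control, show that heat-sensitive killing activity survived the move. No additional medium or mouse work is needed.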